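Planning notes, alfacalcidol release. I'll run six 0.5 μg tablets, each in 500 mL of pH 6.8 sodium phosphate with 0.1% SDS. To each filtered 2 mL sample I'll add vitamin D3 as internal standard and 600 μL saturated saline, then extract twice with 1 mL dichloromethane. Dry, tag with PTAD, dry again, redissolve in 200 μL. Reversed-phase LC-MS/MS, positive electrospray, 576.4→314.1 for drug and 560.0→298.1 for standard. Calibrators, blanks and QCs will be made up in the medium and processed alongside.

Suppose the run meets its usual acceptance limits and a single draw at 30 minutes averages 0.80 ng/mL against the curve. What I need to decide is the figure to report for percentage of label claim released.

Let's start with the ceiling: 0.5 μg in 500 mL gives 1.0 ng/mL. Each sample then holds about 2 ng of drug beside 2 mg of SDS, so we should ask whether detergent or phosphate reaches the source. Phosphate stays in the water, and the saline helps break emulsions and drive the drug into dichloromethane. Some SDS may follow, but it cannot form the PTAD diene adduct or plausibly mimic these transitions. It could suppress ionisation, but our calibrators share that exposure. To bias the result, suppression would have to differ between tablets and calibrators and escape the internal standard, which is unlikely with so little excipient in 2 mL.

Next we have the filter and vessel walls, which could take up this greasy drug before the standard goes in. A 10% loss would matter, but 0.1% SDS is around or above its micellar threshold in buffer, keeping the drug solvated and coating those surfaces, so substantial loss is unlikely. Drying removes the water that would consume PTAD, and extraction and tagging losses are shared with the calibrators. The transitions also fit, with the drug's extra hydroxyl explaining the 16-unit shift.

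So we multiply 0.80 ng/mL by 500 mL to get 0.40 μg, and report 80% of label claim released at 30 minutes. The curve already accounts for the tenfold concentration, and a single draw needs no withdrawal correction.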